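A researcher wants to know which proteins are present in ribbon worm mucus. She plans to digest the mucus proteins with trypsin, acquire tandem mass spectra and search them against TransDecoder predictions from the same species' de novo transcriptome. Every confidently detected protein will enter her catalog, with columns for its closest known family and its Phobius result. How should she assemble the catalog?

**Question 1. When can a Phobius result cause a plausible secreted protein to be left out?**

This happens when a signal peptide is required for inclusion. Some TransDecoder proteins, including ribbon worm toxin candidates, are assigned a transmembrane helix near the N-terminus where a signal peptide is expected. A filter based on one run then rejects them. In that kind of search, one sets them aside, trims each to the methionine nearest the helix and repeats the prediction, keeping those that acquire a signal peptide as putatively secreted.

**Question 2. Does this catalog need that treatment?**

It does not, because entry depends on peptide evidence. The spectra are searched against the predicted proteins without any signal peptide filter, and every confident identification is included. Phobius only supplies a descriptive column. A detected protein with an early helix is therefore listed just as surely as one with a signal peptide or with neither feature. Trimming it and running Phobius again might alter its annotation, but would not alter its membership, and her question is which proteins are present.

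**Question 3. What steps should she follow?**

She should build the search database from the full set of TransDecoder predictions, adding common contaminants and decoy sequences. Next she should search the spectra with settings that match her digestion and instrument, and control the false discovery rate at a stated threshold, commonly 1% for both peptides and proteins. She should group proteins that the peptides cannot distinguish and remove contaminant and decoy entries. Finally, she should attach the family matches and the results of one Phobius run, identifying the latter as predictions. Every worm protein group that passes the identification threshold goes into the mucus catalog, whatever Phobius calls it.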